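A heavily washed pulldown without calcium can overlook a light chain that a motor needs, even one it needs under those same calcium-free conditions. This happens with truncated human myosin-19 overexpressed in cultured human cells. Its lever arm has three IQ motifs, each a binding site for one light chain. In the calcium chelator EGTA, pulldowns enrich the regulatory light chain RLC12B but not calmodulin. Yet the purified motor needs calmodulin to move actin at full speed in EGTA, and with excess calmodulin available it carries about two calmodulins and one RLC12B. Adding back only the enriched chain therefore leaves you with a slow motor.

The likely reason is that weakly bound calmodulin washes away while RLC12B stays on the middle motif. Alternatively, the overexpressed motor may carry little calmodulin to begin with, its occupancy simply following supply. Either way, lack of enrichment is no reason to leave calmodulin out.

Run parallel pulldowns, one in 1 mM EGTA and one in 1 mM calcium, each against a construct lacking the IQ motifs, and keep candidates from either condition. For myosin-19, calcium reveals calmodulin while preserving RLC12B enrichment. Better recovery is no reason to add calcium to motility buffers, where it slows this motor.

Coexpressing the heavy chain with both light chains in insect cells and adding calmodulin during purification is a workable way to prepare the motor, but it still needs extra calmodulin in the assay. Without added light chain, most actin filaments fail to glide over the surface-bound motor. Adding 4 µM calmodulin makes movement uniform and roughly triples the speed. Extra RLC12B alone also makes movement uniform but barely raises the speed, so smooth gliding does not show that the motor is fully active. Nor should you add both in excess to be safe: 1 µM RLC12B slows the calmodulin-supplemented motor by nearly a third in EGTA, possibly by competing for calmodulin's sites.

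Whether other myosins or gentler washes give the same pattern isn't established, and neither is myosin-19's light-chain composition in native tissue. For another myosin with several IQ motifs, compare gliding of one preparation in EGTA with and without added calmodulin, taking 4 µM as a starting point to adjust. Faster, more uniform movement means that the preparation needs it, whatever the pulldown showed. If it glides well and equally fast both ways, assaying it without extra calmodulin is reasonable.

By default, keep calmodulin as a candidate even when a calcium-free pulldown fails to enrich it. For myosin-19, coexpress both chains, then run gliding assays in EGTA with 4 µM added calmodulin and no extra RLC12B.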